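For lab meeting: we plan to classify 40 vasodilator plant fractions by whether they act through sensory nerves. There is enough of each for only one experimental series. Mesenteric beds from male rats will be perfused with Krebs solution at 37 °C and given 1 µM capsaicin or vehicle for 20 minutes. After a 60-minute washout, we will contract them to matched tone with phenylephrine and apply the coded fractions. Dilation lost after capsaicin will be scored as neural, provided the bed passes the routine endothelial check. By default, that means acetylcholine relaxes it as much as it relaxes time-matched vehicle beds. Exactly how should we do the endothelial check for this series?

We need this check to exclude endothelial impairment as the reason a fraction stops working, so let's ask what capsaicin does besides silencing sensory nerves. Its direct effects on smooth muscle mostly need higher concentrations, and we have an hour's washout and matched tone. Solvent exposure and rundown are covered by the vehicle beds.

But capsaicin depletes those nerves by making them discharge, so the vessel wall gets a prolonged dose of CGRP and other peptides that the controls never see. I recall that this can leave endothelial nitric oxide signalling impaired, although I am unsure of the size and duration of the effect. Washing out the drug would not necessarily reverse it.

Would acetylcholine tell us? In rat mesenteric resistance vessels, much of its action comes from endothelium-dependent hyperpolarisation, which can sustain nearly full relaxation when nitric oxide is lost. Many plant vasodilators depend heavily on nitric oxide. We could therefore pass a bed, lose a fraction's response and wrongly call it neural, with no material left to find out.

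So we have to isolate the nitric oxide component. Apamin plus TRAM-34 will block hyperpolarisation, and indomethacin will remove prostanoids. Under those conditions we can run a full acetylcholine dose-response curve at matched phenylephrine tone, then confirm that L-NAME abolishes the remaining relaxation. These blockers would distort the screen, and testing only at the end could miss an impairment that had recovered, so we need separate beds.

The default check leaves a real risk of false neural assignments. Before using any fractions, we should run this nitric oxide-specific version in capsaicin and vehicle beds at the 60-minute washout point. If the curves agree within a preset margin, we proceed with routine acetylcholine checks in the screening beds. If capsaicin depresses the curve, we hold the fractions until we have a desensitisation protocol that spares it.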